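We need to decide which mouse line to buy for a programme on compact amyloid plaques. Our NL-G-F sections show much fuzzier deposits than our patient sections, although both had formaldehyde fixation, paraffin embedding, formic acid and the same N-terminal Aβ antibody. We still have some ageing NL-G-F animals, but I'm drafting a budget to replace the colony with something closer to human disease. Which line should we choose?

Most people would start shortlisting other lines, but first check that yours really makes loose plaques. Paraformaldehyde, and probably formalin, followed by formic acid can blur knock-in plaques while sparing human ones, so matching protocols can mislead.

Perfuse a few remaining mice with PBS. Immediately fix one hemisphere for a day in Bouin's or Davidson's fluid and the other in paraformaldehyde. Process and image them identically, examining N-terminal Aβ and Aβ38 alongside Aβ42. The evidence is only qualitative, so let this comparison decide. If plaques become solid, change your fixative and keep the colony.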